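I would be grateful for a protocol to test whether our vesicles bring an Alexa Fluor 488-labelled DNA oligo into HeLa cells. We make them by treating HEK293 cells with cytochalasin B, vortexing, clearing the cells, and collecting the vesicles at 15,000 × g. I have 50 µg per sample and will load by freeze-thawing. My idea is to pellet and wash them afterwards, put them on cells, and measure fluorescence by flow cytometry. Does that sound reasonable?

Yes, keep your wash. Cleanup becomes a hazard when tens of micrograms of small natural vesicles must be ultracentrifuged after loading, which can cost nearly the whole signal. Such preps are best applied unwashed beside an equal concentration of free oligo. Yours are induced with cytochalasin B and sediment at 15,000 × g, so you can remove free oligo in the ordinary way.

1. Mix 50 µg of vesicles and 1 nmol of oligo in 20 µL of Opti-MEM. Prepare a tube without vesicles and carry it through every step to reveal carryover.
2. Run three cycles of freezing in liquid nitrogen, holding at −80 °C for 10 minutes, thawing at 25 °C, and shaking for 10 minutes at 700 rpm.
3. Dilute with buffer and centrifuge at 15,000 × g for 30 minutes. Remove the supernatant, resuspend gently in fresh buffer, and repeat the spin.
4. Measure the retained oligo in a parallel washed sample, lysed with detergent, against standards in the same solution. Expect only around a percent of the input or less, although that guide rests on limited evidence and your own reading should take precedence.
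5. Resuspend the washed vesicles and add them to about 100,000 HeLa cells in a final 250 µL of medium with vesicle-depleted serum.
6. Set up untreated cells, the carryover blank, and a lipofection positive control. To compare with naked oligo, use the retained amount you measured, since that is the dose these cells receive.
7. After 4 hours, wash and detach the cells. Record their fluorescence above the blank and the percentage that are positive.

To learn how much cargo is protected, treat another sample with nuclease, wash it again, and compare it with an undigested sample handled alike. Bright cells alone do not show that the oligo has reached the cytosol.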